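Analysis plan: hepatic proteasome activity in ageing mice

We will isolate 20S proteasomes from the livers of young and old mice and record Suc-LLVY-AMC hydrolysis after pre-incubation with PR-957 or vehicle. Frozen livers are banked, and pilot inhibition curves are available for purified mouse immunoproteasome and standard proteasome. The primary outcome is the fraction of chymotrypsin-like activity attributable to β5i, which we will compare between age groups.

Dose selection. We will calibrate on the β1–β2–β5i single intermediate, because it needs more PR-957 than the other β5i subtypes. A minimal immunoproteasome dose could leave it partly active and count that activity as β5. A change in its abundance could then distort the age comparison. The evidence is limited to engineered human cells, so we will measure the shift with mouse references.

We will purify this intermediate from β5i-overexpressing cells and confirm that β5 is absent. All four subtypes and the liver samples will be titrated from 10 nM to 10 µM at matched enzyme concentration and pre-incubation. The working dose will fully block the single intermediate while sparing standard proteasome or, failing that, maximize their separation.

Estimation. Inhibition is I = 1 − treated rate/vehicle rate. Assuming additive activities, f = (I_liver − I_standard)/(I_reference − I_standard). Immunoproteasome will provide the lower estimate and single intermediate the upper.

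Contingency and verification. Without the intermediate, we will report lower bounds at the highest dose sparing standard proteasome. Resistant activity will remain unassigned until tested by β5i immunodepletion.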